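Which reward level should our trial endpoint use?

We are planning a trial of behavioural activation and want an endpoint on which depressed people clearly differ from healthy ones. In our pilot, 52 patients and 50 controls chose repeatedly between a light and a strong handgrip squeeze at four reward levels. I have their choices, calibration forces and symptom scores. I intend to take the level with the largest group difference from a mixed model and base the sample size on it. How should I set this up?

Best answer: Before picking a level, count the people who took the strong squeeze on every trial. They can be about three times as common among patients, which can make patients look keener at low reward and hide a high-reward deficit in the rest. You could end up choosing the wrong endpoint and the wrong direction of improvement.

If a fraction p always chooses hard and the others do so at rate f, the group mean is p + (1 − p)f. Your largest gap might come entirely from p. Don't rely on the mixed model to handle that, because normal random effects may describe such a cluster poorly.

Write down this plan, naming the primary analysis, before running it.

1. Plot each person's hard-choice proportion against reward, flagging always-hard and always-easy people separately.
2. Report both counts by group and compare them with Fisher's exact test.
3. Fit one mixed logistic model with and without the flagged people. Include group, reward, their interaction, age, sex, site if relevant, and participant intercepts and slopes.
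4. From both fits, report group contrasts with confidence intervals at all four rewards and for high minus low.
5. Compare flagged and unflagged people on symptoms and calibration force, accounting for diagnosis.
6. Check how choices relate to symptoms in both samples.

Steps 2 to 4 should drive your decision. If the fits disagree, report how often each group responds inflexibly and how the flexible people differ, then decide which your trial targets. Exclusion selects on the outcome and lowers the mean more in the group losing more always-hard people, so don't simply adopt the bigger effect. Recruit enough to keep power after losing a quarter of patients.

Findings vary between labs, so let your pilot counts show whether this applies. If such people are rare and balanced, little will change.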